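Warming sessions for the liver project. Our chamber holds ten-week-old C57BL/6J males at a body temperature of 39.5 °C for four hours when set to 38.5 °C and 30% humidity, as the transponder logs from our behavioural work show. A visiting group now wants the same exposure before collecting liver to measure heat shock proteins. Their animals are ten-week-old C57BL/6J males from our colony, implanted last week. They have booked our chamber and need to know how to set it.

Most people would reach for the existing 38.5 °C setting, and here that is correct. It becomes unsafe when the strain changes, because the required air temperature can shift by about 5 °C. C58/J mice, although cooler at rest, need only 33.5 °C and pass 40 °C at our setting, so unfamiliar strains are worked up from several degrees lower. The visitors' mice match ours in strain, sex and age, and will use the same equipment.

1. Set 38.5 °C and 30% humidity, since these conditions are already established for such animals.
2. Scan every five minutes until readings settle, then at least every twenty, because individuals vary.
3. Reduce the heat if any mouse nears 40 °C. Remove and cool it at 40.5 °C or on signs of distress, as agreed with the veterinarian, to prevent injury.
4. Give 0.5 ml of saline at zero, two and four hours to replace fluid. Inject controls too, so that handling matches.
5. Unless tissue is collected immediately, allow twenty minutes each at 32 °C, 28 °C, 23 °C and room temperature, because sudden cooling can cause hypothermia.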